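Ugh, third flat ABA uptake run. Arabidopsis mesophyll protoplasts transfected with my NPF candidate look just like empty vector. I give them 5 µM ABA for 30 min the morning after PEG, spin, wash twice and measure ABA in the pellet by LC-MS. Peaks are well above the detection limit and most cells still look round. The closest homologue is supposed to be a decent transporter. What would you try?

My best bet is that passive uptake is hiding transport. ABA diffuses in as a weak acid and gets trapped, so by 30 minutes both samples may have converged. In order, I'd check:

1. Background may be too high. Try 0.1 to 1 µM ABA for 1, 3 and 10 minutes at pH 5.7 and 6.5. The higher pH cuts diffusion, though it also weakens the proton gradient. Deuterated ABA separates uptake from the endogenous pool.
2. Too few cells may have the protein at their surface. Round cells say nothing about expression, so check a GFP fusion for plasma membrane signal and aim for at least 50% transfection. If it's low, try cleaner DNA and fresh PEG.
3. ABA may escape during washing. Spin the cells through silicone oil instead, testing first that they pellet, or use one quick ice-cold wash. Normalise to viable cell number.

Check GFP first, then run the short time course with NPF4.6/AIT1 alongside as a positive control. If that is flat too, the assay is at fault. If it works and your properly localised candidate doesn't, test efflux from preloaded cells or other substrates such as GA and nitrate, since close NPF homologues often differ.

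If the control stays flat, move to yeast or Xenopus oocytes. The ABA receptor-based yeast two-hybrid assay is a cheap, sensitive test for import.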